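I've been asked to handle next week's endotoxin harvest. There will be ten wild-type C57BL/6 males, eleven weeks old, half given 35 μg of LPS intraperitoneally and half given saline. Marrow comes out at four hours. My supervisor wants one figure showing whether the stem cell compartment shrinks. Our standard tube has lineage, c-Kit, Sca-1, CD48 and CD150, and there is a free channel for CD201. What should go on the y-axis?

My instinct is to trust CD201, since inflammation can push Sca-1 up on progenitors. But CD201 itself falls steeply with this treatment, while the Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ total stays level. If I demand CD201 positivity, I'll draw a shrinking compartment without knowing that any stem cells have gone. Dropping Sca-1 in its favour could mislead me too. I'll use the free channel descriptively, then. The y-axis gets conventionally gated cells per femur for both groups, and CD201⁺ percentage, CD201⁺ number and staining intensity go in three small panels underneath.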